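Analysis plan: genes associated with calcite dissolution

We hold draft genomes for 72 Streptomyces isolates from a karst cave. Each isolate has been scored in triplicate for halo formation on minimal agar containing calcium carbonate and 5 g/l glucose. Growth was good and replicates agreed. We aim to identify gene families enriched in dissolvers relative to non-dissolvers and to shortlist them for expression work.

The phenotype labels must be re-established before any association is tested. Glucose can suppress clearing on minimal medium, despite promoting it on dilute nutrient agar, so most true dissolvers could currently be in our comparison group. Healthy growth and agreement between replicates do not exclude this.

1. All isolates will be retested on minimal agar containing 2 g/l CaCO₃ and no added sugar. A matched plate with 5 g/l glucose will catch any that need sugar. We will report the nitrogen source, because ammonium salts can cause acidification.
2. Growth and clearing will be recorded separately after four weeks at 28°C, with uninoculated plates for reference.
3. Clearing without sugar will be the primary phenotype for gene association. Clearing on either medium will be secondary, and its frequency will be treated as a lower bound.
4. Because the evidence for suppression is narrow, we will check its direction here by counting isolates positive only without glucose against those positive only with it.

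Remaining isolates will be labelled as showing no detectable dissolution on these media. Any associations will concern laboratory capacity only.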